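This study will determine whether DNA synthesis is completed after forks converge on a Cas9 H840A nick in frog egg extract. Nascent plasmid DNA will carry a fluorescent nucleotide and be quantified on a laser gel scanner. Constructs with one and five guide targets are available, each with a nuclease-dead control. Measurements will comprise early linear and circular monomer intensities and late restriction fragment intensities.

The primary analysis will use the one-target construct, with six replicates. Stacked targets can prevent the synthesis being scored, whatever the detector, so a negative five-target result will not count against repair.

We will estimate collapse from the linear and circular intensities as f = 2L/(L + C). Completion will require the spanning fragment, normalized to a reference fragment and the control, to exceed 1 − f/2 after adjustment for replication efficiency. Before reporting absent repair, we will test enzyme-free tandem nicks shielded from ligation by flanking Tet repressor.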